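"No viral small RNAs, so no virus" is an easy misreading of sequence data from mosquito cells. A culture can carry a densovirus, detectable by PCR, and yield essentially none, probably because its silencing pathways don't process that virus. A test that depends on the host's handling of something can miss the thing itself.

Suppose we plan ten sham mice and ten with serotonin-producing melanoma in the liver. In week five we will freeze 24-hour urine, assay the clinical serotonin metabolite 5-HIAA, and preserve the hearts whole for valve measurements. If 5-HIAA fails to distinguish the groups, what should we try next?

This plan also relies on the host to convert its target, so unconverted material goes unseen.

| Role | Mosquito cells | Mice |
|---|---|---|
| Target | Virus | Excess serotonin |
| Host step | RNA processing | Oxidation |
| Signal | Small RNAs | 5-HIAA |
| False verdict | Clean culture | Failed model |
| Direct test | PCR | Urinary serotonin |

Mouse 5-HIAA can stay close to control levels even during right heart valve remodeling. Diversion of serotonin into glucuronidation is a plausible but untested reason.

Before changing the model, measure serotonin in the stored urine. Thaw it, centrifuge at 2,000 × g for ten minutes at 4°C, and acidify to pH 2–3. Quantify unconjugated serotonin by HPLC with electrochemical detection, expecting trace amounts, and compare ln(serotonin/creatinine) with shams. Evidence across laboratories is mixed, so verify that the ratio tracks tricuspid and pulmonary valve volumes in your animals.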